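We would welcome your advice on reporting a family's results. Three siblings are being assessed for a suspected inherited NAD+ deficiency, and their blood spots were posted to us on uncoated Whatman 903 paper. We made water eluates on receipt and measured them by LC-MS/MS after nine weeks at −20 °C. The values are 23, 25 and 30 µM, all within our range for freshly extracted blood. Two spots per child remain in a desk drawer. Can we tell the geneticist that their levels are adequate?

Measured NAD+ can move in opposite directions during handling: downward on paper, then upward in a water eluate, even at −20 °C. After a wait like yours, a doubling or more is plausible, so these results leave deficiency open. As an illustration, a child at 16 µM whose sample yielded 60% and then rose 2.5-fold would read 24 µM.

1. Tell the geneticist that testing must be repeated. The increase is too inconsistent to calculate backwards, and treating the old tubes now cannot reverse it.
2. Obtain new blood. The spots in the drawer have had unvalidated storage and could read falsely low.
3. Collect on guanidinium-coated cards, chill them, and elute promptly in water with labelled internal standard. Measure immediately, or add acetonitrile to 67% by volume before freezing.
4. Extract a paired liquid sample from each child immediately to confirm the card result.

How large the effect is in deficient patients is unknown. Before storing diagnostic samples again, verify separately that cards and extracts, including low ones, keep 85–115% of their initial concentration.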